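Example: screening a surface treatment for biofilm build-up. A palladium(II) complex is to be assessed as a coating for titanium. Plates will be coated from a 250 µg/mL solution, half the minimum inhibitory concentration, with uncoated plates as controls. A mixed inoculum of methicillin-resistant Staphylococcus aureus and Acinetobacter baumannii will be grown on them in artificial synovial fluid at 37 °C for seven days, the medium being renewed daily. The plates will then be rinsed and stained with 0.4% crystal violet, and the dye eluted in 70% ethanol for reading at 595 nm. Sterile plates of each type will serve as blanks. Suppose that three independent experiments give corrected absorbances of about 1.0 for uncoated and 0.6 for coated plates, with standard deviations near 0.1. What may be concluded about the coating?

Your coated plates retain about 40% less stain. The gap of 0.4 is about four times the standard deviation between experiments, and both readings lie in a normally usable absorbance range, so it is a credible difference.

Crystal violet stains matrix and dead cells as well as living ones. That would matter greatly for a claim about killing, since the whole 40% could reflect less matrix with an unchanged viable count. Your screen is for biofilm build-up, however, and matrix and dead cells are part of that build-up. The stain measures the appropriate thing.

I also considered whether the coating or adsorbed synovial proteins could produce the difference directly. A deposit of roughly 20 to 100 µL would leave only 5 to 25 µg of complex, and a protein monolayer amounts to roughly a microgram or less per square centimetre. The sterile plates of each type subtract that background, provided they go through the same medium changes. Their correction would have to be wrong by 0.4 absorbance units to explain your result, which is unlikely.

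The half-MIC figure describes the coating solution and says little about exposure at the dried surface. Local concentrations could initially be higher, whereas complete dissolution into a millilitre or two would give a small fraction of the MIC, falling with every renewal. Some of the effect may therefore be an early delay in attachment or growth. That affects the explanation, but the difference at day 7 still stands.

You can conclude that the coating reduced retained, stainable biofilm biomass by about 40% after seven days in this mixed culture, a partial effect worth following up. It does not establish killing, activity against each species or persistence of the coating. Species-specific viable counts and a measurement of the remaining palladium would address those questions.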